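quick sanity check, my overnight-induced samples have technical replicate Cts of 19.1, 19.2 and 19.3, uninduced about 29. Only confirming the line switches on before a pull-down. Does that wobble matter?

No, that's ordinary pipetting and instrument scatter. Your replicates span 0.2 cycles, and anything within about 0.5 is generally fine. The ten-cycle gap is roughly a thousandfold induction, assuming similar RNA input, so the line clearly switches on. An uninduced Ct of 29 is unsurprising for low basal expression or a trace of genomic DNA.

Go ahead with the pull-down using the same induction conditions. Save some input lysate to confirm the bait protein by blot, and run uninduced tissue alongside as your background control.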